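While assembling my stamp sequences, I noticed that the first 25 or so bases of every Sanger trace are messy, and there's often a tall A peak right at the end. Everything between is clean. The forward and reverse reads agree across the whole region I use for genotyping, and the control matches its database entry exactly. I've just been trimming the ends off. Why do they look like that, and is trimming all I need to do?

Both features are normal, and yes, trimming is all you need to do. Agreement between the two reads and an exact match for your control are good evidence that the sequences are sound.

The messy start comes from the sequencing method. The shortest fragments separate poorly in the capillary, their movement is disproportionately affected by the attached dyes, and some are lost during cleanup. The first 20 to 40 bases after the primer are therefore unreliable in almost any Sanger trace.

The tall A appears because the polymerase in the sequencing reaction, a form of Taq, tends to add an untemplated A when it runs off the end of a PCR product. All the strands that get that far finish at the same length, giving one large peak. That base is not part of stamp.

For the remaining samples, I'd use this routine:

1. Trim by quality rather than by a fixed number of bases. A threshold of about Q20, or an error limit of 0.01, is a sensible setting. Check that the final A has gone, since the software can score it as a good base.
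2. Assemble the forward and reverse reads, then remove the primer sequences from both ends. Those bases come from the oligos and can mask real differences in your strain.
3. Cut the consensus sequences to the same region as your references, so that length differences aren't counted as new genotypes. Keep internal gaps, because stamp has real insertions and deletions.
4. Translate each consensus as a quick check. Real indels should preserve the reading frame, so a frameshift or early stop is a reason to look at the trace again.

Keep the untrimmed trace files for checking any new variants before submission. You would only need to change the method if you later wanted both strands covered right up to the ends, in which case primers about 50 bases further out would do it.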